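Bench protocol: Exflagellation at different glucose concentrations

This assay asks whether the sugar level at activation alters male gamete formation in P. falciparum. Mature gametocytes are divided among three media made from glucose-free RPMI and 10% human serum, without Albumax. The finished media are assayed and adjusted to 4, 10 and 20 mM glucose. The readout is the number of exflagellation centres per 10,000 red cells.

1. Retain the customary 10% serum. Its roughly 0.5 mM glucose matters when an arm is supposed to contain almost none, because exflagellation saturates near 0.3 mM. Such experiments call for about 0.1% serum, as complete removal gives erratic counts. Here the lowest target is 4 mM, and measuring the finished media already accounts for the serum's share.
2. Make all three media from one serum pool, so that its other components are the same throughout.
3. Wash each portion three times at 37°C in its assigned medium. This replaces the culture medium while avoiding the cooling that would start activation early.
4. Add xanthurenic acid to 100 µM and move to room temperature. Stagger the tubes so that each can be read at 20 minutes.
5. Score centres with moving flagella, since rounding alone does not show that gametes formed.
6. Repeat with at least three independent cultures and compare within each, because baseline counts vary. Report the outcome for 4 to 20 mM only, as the design does not test glucose withdrawal.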